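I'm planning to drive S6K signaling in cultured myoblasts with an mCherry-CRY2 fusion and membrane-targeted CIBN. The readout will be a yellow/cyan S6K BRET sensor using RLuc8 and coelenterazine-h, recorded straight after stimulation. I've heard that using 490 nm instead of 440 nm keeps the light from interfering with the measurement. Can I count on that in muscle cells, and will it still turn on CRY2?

Yes, 490 nm activates CRY2, and one 100 ms pulse at 55 µW/cm² is a workable dose for membrane recruitment and S6K activation.

There is good reason to leave 440 nm. Five seconds of it makes an RLuc8 ERK sensor in HeLa cells lose cyan emission and gain yellow/cyan ratio with no switch present. The luminescence recovers inside two minutes. This dimming belongs to the luciferase reaction, which your sensor shares, so I would expect your assay to be vulnerable too.

For that ERK sensor, 490 nm avoids the problem, even with five seconds at 180 µW/cm². It will probably do so for you, although a different sensor and cell type need their own check.

Choose a filter that blocks 440 nm. Give the 100 ms pulse to myoblasts containing sensor and substrate but no CRY2, recording both colors and their ratio beforehand and for three minutes afterward. Reduce the dose and retest if the ratio changes. Then adopt the 490 nm setting that keeps this trace level and still sends mCherry to the membrane in your experimental cells.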